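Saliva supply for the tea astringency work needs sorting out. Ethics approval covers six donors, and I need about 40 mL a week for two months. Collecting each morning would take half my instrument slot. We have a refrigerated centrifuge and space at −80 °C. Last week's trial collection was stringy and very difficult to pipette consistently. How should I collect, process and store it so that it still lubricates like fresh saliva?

I'd collect a pooled batch and freeze single-use aliquots. Four morning sessions at 20 mL per donor should cover two months, including losses. After an hour without food or drink, have donors rinse, wait ten minutes, then chew Parafilm and spit into tubes on ice. Stimulated saliva is less stringy and rich in tannin-binding proteins.

Centrifuge promptly at about 3,000 g for 10 minutes at 4 °C. Avoid filtering or harder spins, which remove lubricating mucins. Pool, snap-freeze and store at −80 °C. Thaw once, invert gently and use a positive-displacement pipette, or dose by weight.

Freezing can alter lubrication, so first compare fresh and thawed portions, with and without tea. If they differ, try skipping the spin, or collect fresh the afternoon before key runs and refrigerate.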